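Seeing a protein pile up in the Golgi after bafilomycin, you might conclude that it never travels to lysosomes. Yet this blocker of lysosomal digestion also inhibits Golgi acidification, probably stalling the protein's exit and concealing its normal destination.

Catalase can mislead as well. Added to honey to destroy peroxide, it can also weaken the antibacterial action of methylglyoxal, by an unknown route, so subtraction overstates peroxide's share. Each reagent changes more than the process being tested.

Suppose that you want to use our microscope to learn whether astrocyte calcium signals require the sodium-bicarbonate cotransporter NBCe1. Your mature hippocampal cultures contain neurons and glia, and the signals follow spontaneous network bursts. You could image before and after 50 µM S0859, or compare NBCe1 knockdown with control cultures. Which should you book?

The drug comparison would collect every action that reaches the signal. Like Golgi exit, neuronal bursting lies upstream of what you observe. If the drug releases neurons from inhibition, glial signals may grow, falsely suggesting that NBCe1 restrains them, or hiding a real requirement.

We recommend the knockdown. At 50 µM, S0859 can silence postsynaptic GABA-A receptors within minutes while glutamatergic transmission continues, and neither vehicle nor washout distinguishes this from transport inhibition. Verify the knockdown by measuring pH recovery. Confirm that GABA-A conductance is preserved, using focal 30 µM isoguvacine in tetrodotoxin. Count drug results as evidence for cotransport only if receptor block is excluded and the knockdown agrees.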